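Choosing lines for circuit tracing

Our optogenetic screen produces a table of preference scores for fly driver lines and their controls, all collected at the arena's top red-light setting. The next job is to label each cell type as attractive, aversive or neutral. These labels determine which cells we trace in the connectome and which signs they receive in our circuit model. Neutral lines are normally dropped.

Each score arises from a circuit responding to one particular brightness. Weaker activation may reveal a missing preference or reverse an existing one, although how commonly is unknown.

1. Retest lines, especially neutral ones, at 1, 5, 20 and 100 percent, because even a precise zero at the top can conceal an effect below it.
2. Subtract controls run at the same brightness, because light itself can attract or repel flies.
3. Replicate effects and attach an irradiance to every label before selecting lines, because the model will inherit any missed cells or misleading signs.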